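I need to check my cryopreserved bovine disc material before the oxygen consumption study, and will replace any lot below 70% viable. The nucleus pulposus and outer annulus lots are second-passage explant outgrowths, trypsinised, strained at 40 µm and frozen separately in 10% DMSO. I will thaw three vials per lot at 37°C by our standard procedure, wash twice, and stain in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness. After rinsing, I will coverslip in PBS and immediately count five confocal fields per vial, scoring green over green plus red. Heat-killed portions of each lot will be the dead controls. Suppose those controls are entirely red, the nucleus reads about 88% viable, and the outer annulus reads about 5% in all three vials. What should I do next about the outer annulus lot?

A reading of 5% is so far below 70% that only a very large error could change my decision. Three vials agree, which makes one bad thaw or an unlucky choice of fields implausible. The nucleus cells read 88% after the same thawing, washing and staining, so the reagents work and the procedure is not generally lethal. The entirely red controls show that dead cells from both lots are recognised as dead.

Could something peculiar to annulus material hide living cells? In intact outer annulus, dense collagen could hinder dye entry and imaging, and cut edges would carry dead cells. But these are passaged, trypsinised cells put through a 40 µm strainer, so there is essentially no matrix or large clump left to shelter a living population.

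I also have to consider that a live cell which fails to look green drops out of my count. Cells can export calcein, and very heavy loading can quench its fluorescence. Yet if the lot were really 70% viable, every 30 red cells would come with 70 live ones, and I would have to be seeing fewer than two of them. An hour in 6.3 µM Calcein AM is ample loading, I am imaging immediately, and quenching would dim cells rather than make about 98% of them invisible. Losing live cells to the tube wall would have to be just as extreme, while apparently sparing the nucleus lot. Washing, if anything, tends to remove dead cells and flatter the result.

That leaves me confident that most of the annulus cells really have damaged membranes after thawing. The lots were frozen separately, so a problem in the harvest, freezing or storage of just one is entirely plausible, although these counts cannot tell me which step failed. Another staining run would use more vials with very little chance of reaching my threshold. I will replace the outer annulus lot and put its replacement through the same check before measuring oxygen consumption.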